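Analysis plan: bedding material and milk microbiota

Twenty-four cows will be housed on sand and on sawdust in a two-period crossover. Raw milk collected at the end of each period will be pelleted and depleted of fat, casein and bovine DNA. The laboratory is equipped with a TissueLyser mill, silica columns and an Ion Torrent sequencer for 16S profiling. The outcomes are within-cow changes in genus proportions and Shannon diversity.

All pellets will be digested before milling. Milling alone, however vigorous, is expected to understate Staphylococcus, Streptococcus and diversity, and pairing within cows will not necessarily cancel a bias that depends on community composition.

Digestion will use 100 U mutanolysin with lysozyme (fixed at 25 µg/mL final) in 450 µL buffer at 37 °C, followed by 10 µL proteinase K (12.5 mg/mL) at 55 °C. Each incubation will last 30 minutes at 350 rpm. Lysates will be heated (70 °C, 10 minutes), milled and column-purified.

Because maximal disruption does not guarantee accuracy, gentle and hard milling will first be evaluated on a digested whole-cell standard containing both genera, Corynebacterium and Gram-negatives. The programme deviating least from its stated composition will be adopted.

Reports on enzymatic pretreatment are inconsistent, so pooled milk will be extracted in replicate with and without it. Digestion will be retained unless differences in genus proportions, generalized UniFrac and effective Shannon diversity all lie within replicate variation. Similar amplicon yields will not count as evidence of equivalence.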